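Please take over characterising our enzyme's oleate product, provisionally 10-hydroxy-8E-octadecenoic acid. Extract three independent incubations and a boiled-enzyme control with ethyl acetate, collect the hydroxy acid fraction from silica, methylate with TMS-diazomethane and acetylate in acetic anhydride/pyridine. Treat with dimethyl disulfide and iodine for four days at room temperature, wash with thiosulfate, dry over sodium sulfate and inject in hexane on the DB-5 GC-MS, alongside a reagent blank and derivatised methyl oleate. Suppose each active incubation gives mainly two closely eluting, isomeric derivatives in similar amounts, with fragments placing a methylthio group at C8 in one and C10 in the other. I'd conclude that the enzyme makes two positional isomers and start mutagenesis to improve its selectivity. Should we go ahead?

The interpretation depends on whether the derivatisation preserves the original positions of the oxygen and the double bond. With an isolated alkene, dimethyl disulfide adds two methylthio groups, and cleavage between them locates the bond. Simple addition to the proposed product would put sulfur at C8 and C9. Sulfur at C10, the carbon thought to carry oxygen, therefore needs explaining.

Contamination is an unlikely source if the boiled-enzyme control and reagent blank are clean. Residual oleate would give a 9,10 adduct, but silica should remove it, and the derivatised standard would identify it. Diastereomers could give two close peaks, but they should fragment almost identically.

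The serious risk is that acetylation creates an allylic acetate, which has a good leaving group. During four days with iodine, it could lose acetate to form an allylic cation spanning C8 to C10. Sulfur capture at either end would give the 8-methylthio-9-ene and the 10-methylthio-8-ene. Both ends carry similar alkyl chains, so one pure enzyme product could yield two closely eluting isomers in similar amounts. Independent incubations would reproduce this artefact, while methyl oleate has no allylic acetate and could not reveal it. The enzyme might really make two isomers, but these peaks cannot establish that.

Mutagenesis should wait, because rearrangement during derivatisation is quite likely to explain the pair. The one change is to locate the hydroxyl by a route that avoids allylic substitution: mildly hydrogenate an unacetylated portion of the methyl ester, then run its trimethylsilyl ether on the GC-MS. A 10-hydroxy product should give cleavage ions at m/z 273 and 215, whereas an 8-hydroxy product should give 245 and 243. Engineering for selectivity would be justified only if a substantial second positional isomer appears by that route.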